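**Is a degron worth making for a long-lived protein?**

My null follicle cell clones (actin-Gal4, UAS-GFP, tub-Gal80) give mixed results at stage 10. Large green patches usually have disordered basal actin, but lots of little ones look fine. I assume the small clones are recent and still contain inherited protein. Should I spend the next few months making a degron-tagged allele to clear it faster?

Hold off until you know those little patches are null. In chambers at stage 6 or beyond, actin-Gal4 can switch on GFP even where Gal80 remains, probably by exceeding what it can repress. That would give you small, normal patches that look just like recent clones.

This hasn't been well quantified, so test your stock. Raise the same genotype minus FLP, with the same heat shocks and imaging. Green follicle cells there indicate leakage. Simply skipping the heat shock won't exclude spontaneous clones.

Ordinarily I'd say to score before stage 6. Since you need stage 10, remake the clones so that mutants lack ubi-nuclear RFP. Open the ovaries gently with needles and keep pipettes away until they are fixed, because damaged cells can lose the marker and still look fine, recreating your puzzle. Look for a bright twin spot by each patch, and put ovaries that cannot make clones through the same procedure.

If the normal "mutants" go away, they were probably mislabelled. If verified clones still look normal, perdurance is worth pursuing.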